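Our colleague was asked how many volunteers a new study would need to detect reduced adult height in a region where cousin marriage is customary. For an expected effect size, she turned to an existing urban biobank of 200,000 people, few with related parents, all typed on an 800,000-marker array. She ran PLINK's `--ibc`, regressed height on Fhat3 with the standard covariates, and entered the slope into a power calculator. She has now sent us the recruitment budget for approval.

The planning slope comes from a largely outbred cohort, where much of the variation in Fhat3 (F_UNI) is accidental homozygosity at common SNPs. Because the responsible recessives seem mostly rare, that variation flattens the slope by a factor of roughly var(F_ROH)/var(F_UNI), where F_ROH is the share of the genome in long homozygous runs. A halved slope would quadruple her recruitment target.

Before approval, she should return to the unpruned autosomal calls, remove SNPs under 5% minor allele frequency, and apply a 3% missingness limit. She should total each person's runs over 1,500 kb, divide by 3,000,000, and refit height on that value within each ancestry, with age, sex and ten principal components.

For 80% power at two-sided 5% significance, the new slope β gives

N ≈ [2.8 × residual SD/(|β| × SD(F_ROH))]²,

using the standard deviations expected in the new region. She should leave a margin, since social confounding can inflate β.

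Not every group finds F_ROH superior, so she should also confirm that it retains most of the effect alongside Fhat3.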